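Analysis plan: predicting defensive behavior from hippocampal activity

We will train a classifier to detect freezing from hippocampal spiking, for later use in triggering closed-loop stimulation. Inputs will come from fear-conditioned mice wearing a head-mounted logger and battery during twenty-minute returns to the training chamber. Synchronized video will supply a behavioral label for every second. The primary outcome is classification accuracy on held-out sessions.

Training depends on valid labels. Even full-grown males may lean a logger on the floor, making rest indistinguishable from freezing to annotators and software alike. Held-out accuracy cannot expose this, because test labels share the error.

Evidence on this problem is sparse, so we will first compare full-length, side-view recordings of habituated, unconditioned mice with and without loggers. Leaning or added immobility will prompt lighter or counterbalanced hardware and another pilot. Should ambiguity remain frequent, we will drop the classifier and measure freezing in a separate cohort without loggers.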